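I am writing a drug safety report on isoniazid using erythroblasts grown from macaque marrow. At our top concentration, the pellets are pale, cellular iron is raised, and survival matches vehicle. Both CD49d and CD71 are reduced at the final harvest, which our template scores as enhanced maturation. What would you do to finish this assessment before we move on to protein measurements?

Withhold that score until you have staged coded cytospins by nuclear condensation and cell size. Isoniazid can impair ALAS2 activity, and heme-starved, iron-laden cells may lose both markers despite being less mature. This is not established for macaques, so take the direction from your slides. Check it by adding 1 mM 5-aminolevulinic acid during differentiation and looking for restored heme and more late forms. If exposed cells are behind, compare their proteins with an earlier, unsorted vehicle harvest whose morphology is no further along.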